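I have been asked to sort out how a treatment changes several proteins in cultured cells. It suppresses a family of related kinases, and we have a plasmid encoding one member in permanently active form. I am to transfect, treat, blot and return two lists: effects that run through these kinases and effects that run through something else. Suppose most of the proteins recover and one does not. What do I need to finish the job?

I can put the recovered proteins on the first list. The remaining one is harder, because I would have suppressed a family and replaced only one member. Isoforms divide their outputs in cultured pancreatic cancer stem-like cells, where Sox2 mainly needs JNK1 and survivin mainly needs JNK2. For my kinases, that is a possible explanation to test.

Above all, I need a separate knockdown of each isoform beside a nontargeting siRNA. I will blot the recovered proteins, the unrecovered one and the isoforms themselves. Should no single knockdown move it, I will try a double.

I also want to deplete the shared upstream regulator, with and without treatment, to see whether the response weakens. Two different family-wide inhibitors, each given alone, will show whether losing kinase activity mimics the treatment.

Finding that the protein needs a second isoform would not prove the treatment acts there, so my first follow-up would be that isoform in active form during treatment. I will leave the protein off the second list for now and order siRNAs against every expressed isoform.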